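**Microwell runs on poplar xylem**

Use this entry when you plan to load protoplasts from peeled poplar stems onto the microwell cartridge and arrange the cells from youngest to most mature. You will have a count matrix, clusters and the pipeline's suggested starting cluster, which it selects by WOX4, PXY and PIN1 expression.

1. Compare that cluster's photosynthesis and meristem-initiation scores with the others'. It may be ray parenchyma, which would reverse the ray lineage. Labs' results conflict, so check yours.
2. If possible, try correlating cells with microdissected ray, vessel and fiber transcriptomes, which tie labels to anatomy.
3. Treat photosynthesis alone as putative ray, since rays express those genes. Don't root there.
4. Subcluster ambiguous cases and leave them unrooted pending references including cambium, since arrows would be guesses.
5. Keep a meristem-high, photosynthesis-low cluster as your candidate origin, since that fits early cells.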